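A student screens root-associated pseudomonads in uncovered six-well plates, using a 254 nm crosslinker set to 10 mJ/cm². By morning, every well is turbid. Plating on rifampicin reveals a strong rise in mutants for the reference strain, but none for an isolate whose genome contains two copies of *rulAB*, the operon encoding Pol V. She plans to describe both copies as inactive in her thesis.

The crosslinker setting equals 100 J/m², enough to kill nearly all cells of a sensitive pseudomonad, and it was the only setting used.

**1. Do the turbid wells and the responsive reference justify her conclusion?**

They do not. A few survivors can repopulate a well overnight, even if hardly any induced mutants are among them. The reference may simply tolerate more UV, and two *rulAB* copies do not guarantee such tolerance. Additional wells at that setting would repeat the bias, which can conceal induction of severalfold to tens of fold.

**2. How should she repeat the screen?**

Above all, she should add much smaller exposures.

- Divide independent mid-exponential cultures among 0, 2, 5, 10, 20 and 100 J/m², with identical medium, density and depth. Verify delivery with a UV-C meter, since 2 J/m² is only 0.2 mJ/cm² and may require a weaker source.
- Treat controls with and without Pol V identically.
- Sample the wells straight away to measure survival.
- Regrow overnight in darkness, then determine resistant cells per viable cell.
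- Divide the median frequency at each dose by the median at zero. Use a rank-based test corrected for multiple comparisons.
- Go lower if the smallest exposure responds best or still kills heavily. If no exposure kills, inspect the bulbs and look for shielding.

These doses rest on limited evidence, and killing is the likely explanation rather than a proven one, so her own survival counts should guide adjustments.

**3. What may she write?**

For now, she should write "inconclusive; lower doses not tested". Afterward, she should list induction beside dose and survival, using "not detected" only if the series stays negative and includes low doses with good survival. Crediting any response to *rulAB* requires genetic evidence, ideally deletion and complementation, because modest induction can occur without Pol V.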